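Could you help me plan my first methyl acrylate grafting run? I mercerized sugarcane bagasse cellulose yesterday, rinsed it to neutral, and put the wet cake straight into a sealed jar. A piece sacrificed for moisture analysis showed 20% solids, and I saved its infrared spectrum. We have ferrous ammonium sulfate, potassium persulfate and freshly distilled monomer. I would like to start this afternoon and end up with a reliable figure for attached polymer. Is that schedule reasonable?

Yes, start this afternoon. This reaction can fail when cellulose has been dried after mercerization, probably because its pores close, and such material needs a day in water to swell again. Your cake went from the rinse into a sealed jar while still wet. There is no drying to reverse, so proceed with an ordinary run.

1. Weigh out 2.5 g of well-mixed cake, which supplies 0.5 g of fiber and 2 g of water. Take care here, because your final figure depends on this calculated dry mass. Dry two spare portions to confirm the solids content, and keep them out of the reaction.
2. Disperse the cake in 98 mL of water, making 100 mL in all. Use a flask with a condenser inside a fume hood. Air is acceptable in this arrangement.
3. Bring the suspension to 40 °C. Add the iron salt and persulfate in equal molar amounts and stir for 10–15 minutes. Try a few millimolar of each, and expect to tune that dose for bagasse.
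4. Add the monomer slowly to 0.24 mol/L, which takes about 2.2 mL. Keep the liquid at 55–65 °C for a full two hours, since a cool or shortened run can lose most of the yield.
5. Collect the fiber, wash it with water, and extract it with acetone in a Soxhlet for 72 hours, so that loose homopolymer is not counted.
6. Dry and weigh it, then extract again to make sure the mass is stable.

Your percent grafting is 100 × (extracted dry mass − 0.5 g) / 0.5 g, with the starting mass corrected if the solids check requires it. Finally, look for growth of the ester band near 1735 cm⁻¹ against your saved spectrum, because leftover hemicellulose can contribute a band there. Repeat the preparation before quoting a value.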